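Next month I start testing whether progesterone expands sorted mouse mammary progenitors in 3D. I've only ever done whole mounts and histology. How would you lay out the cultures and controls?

I'd compare luminal progenitors alone and with mature luminal cells, since progesterone acts largely through signals from receptor-positive neighbors.

1. Sort from estrous-staged adults, using fluorescently marked progenitors to distinguish them in cocultures.
2. Embed 2,000 progenitors, with or without equal numbers of neighbors, per 30 µL growth factor-reduced Matrigel dome. Keep Matrigel on ice.
3. Use phenol red-free DMEM/F12 with insulin, albumin and 5 ng/mL EGF. Avoid standard B27, which contains progesterone.
4. Compare vehicle, 1 nM estradiol (supports receptor expression), 100 nM progesterone, both, and both plus 1 µM mifepristone, matching ethanol throughout.
5. Feed every two days for 10 days, then dissociate, count and replate on irradiated 3T3s. Compare total colony-forming cells with day zero.

Run triplicates from at least three independent sorts. Pilot first, staining sections for progesterone receptor. If it disappears, try unsorted epithelial fragments.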